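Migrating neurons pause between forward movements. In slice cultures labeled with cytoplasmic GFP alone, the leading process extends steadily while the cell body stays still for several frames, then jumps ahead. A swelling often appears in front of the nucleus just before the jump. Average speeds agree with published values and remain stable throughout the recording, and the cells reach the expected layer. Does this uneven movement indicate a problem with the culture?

No, this is normal saltatory migration. The leading process advances, the centrosome and Golgi move into a swelling ahead of the nucleus, and the nucleus then follows, driven by dynein and actomyosin. The swelling you see before each jump is a characteristic part of that cycle. With stable speeds and arrival in the correct layer, there is no reason to change the culture conditions.

If you want to quantify the movement, image every two to five minutes and report pause duration, jump length and jump frequency alongside average speed. Track the soma center, taking care that the software doesn't hop onto the swelling, and keep the frame interval and pause threshold the same across conditions.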